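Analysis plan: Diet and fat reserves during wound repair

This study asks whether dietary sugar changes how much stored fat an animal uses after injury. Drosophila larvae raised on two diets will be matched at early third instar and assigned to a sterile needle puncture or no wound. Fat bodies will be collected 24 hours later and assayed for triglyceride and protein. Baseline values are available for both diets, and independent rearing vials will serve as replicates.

**Sample preparation.** All punctures will be made under mineral oil. In PBS, internal pressure regularly ejects gut and fat body, so physical damage could be misread as a metabolic change, and exclusions would thin the groups.

Larvae will lie in 50 µL of oil on approximately eight parafilm sheets. A tungsten point of about 1 µm will enter abdominal segment 7 or 8 from the side. Wounded and unwounded animals alike will remain in oil on ice for ten minutes before receiving fresh food of their assigned diet.

**Feasibility.** The advantage of oil has not been quantified. A pilot on each diet will record extrusion after chilling and next-day survival to set starting numbers. Common extrusion will prompt a review of oil coverage, followed by insertion depth.

**Exclusions.** We will omit larvae with escaped tissue and punctured larvae lacking a melanized clot, reporting losses by group.

**Primary comparison.** We will model triglyceride per unit protein using diet, injury and their interaction, accounting for vial. The interaction tests whether diet alters the response to wounding.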